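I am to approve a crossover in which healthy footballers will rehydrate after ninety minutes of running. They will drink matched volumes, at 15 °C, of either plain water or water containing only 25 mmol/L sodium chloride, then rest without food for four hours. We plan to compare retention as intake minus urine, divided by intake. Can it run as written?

Retention by subtraction makes me pause, because any uncounted exit gets booked as water kept. That distorts a comparison when one treatment sends more through that exit than the other.

Concentrated milk drinks can do exactly this after hard exercise. Even in people without known lactose intolerance, unabsorbed carbohydrate holds water in the bowel, and the resulting stool can wipe out or reverse a urine saving. With milk, I would have to measure it for each drink.

But that requires something poorly absorbed, and these bottles hold no carbohydrate at all. A healthy gut readily takes up both water and such dilute salt. I'll approve the usual calculation: empty bladders before drinking, record intake, collect all urine for four hours, and compare the two drinks within each player.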